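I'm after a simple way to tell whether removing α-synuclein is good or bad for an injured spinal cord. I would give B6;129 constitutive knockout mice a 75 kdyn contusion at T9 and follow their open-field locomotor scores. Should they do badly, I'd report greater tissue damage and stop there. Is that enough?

No. These knockouts step worse than controls after that injury, yet more axons survive just above the lesion centre. Count axons and score drug-free walking against wild-type littermates, blind, scoring on days 7 and 14.

If knockouts lag, give both genotypes the dopamine D1/D5 agonist SKF-81297, 1 mg/kg intraperitoneally, and rescore after 15 minutes. It briefly improves knockout stepping, which reveals spare capacity without proving that they lack dopamine. Base your tissue claim on the counts and your recovery claim on the drug-free scores.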